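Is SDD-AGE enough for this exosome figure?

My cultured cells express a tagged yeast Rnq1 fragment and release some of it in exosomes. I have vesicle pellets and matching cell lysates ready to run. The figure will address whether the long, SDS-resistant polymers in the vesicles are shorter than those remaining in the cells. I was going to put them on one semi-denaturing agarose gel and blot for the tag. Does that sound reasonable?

Yes, run it as planned. This gel becomes a problem when people use matching smears to argue that vesicles hold the same assemblies overall. Small oligomers resolve badly and detergent-sensitive ones disappear, so that claim needs mild cross-linking before lysis. Your figure concerns long, SDS-resistant polymers, which are exactly what SDD-AGE separates. On a polyacrylamide gel they would remain unresolved near the top, cross-linked or not.

Match vesicles and lysates for tagged protein using boiled aliquots on a regular western. Then treat unboiled portions with the same 2% SDS loading buffer at room temperature for the same time, and avoid sonication, which shortens polymers. Run them in neighboring lanes of a 1.5% agarose gel containing 0.1% SDS, with a soluble sample to locate the monomer. Blot, keep the exposure below saturation, and compare the lane profiles.

If the vesicle smear consistently runs farther in independent preparations, you can report that its SDS-resistant polymers are smaller. Keep the words "SDS-resistant" in the legend.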